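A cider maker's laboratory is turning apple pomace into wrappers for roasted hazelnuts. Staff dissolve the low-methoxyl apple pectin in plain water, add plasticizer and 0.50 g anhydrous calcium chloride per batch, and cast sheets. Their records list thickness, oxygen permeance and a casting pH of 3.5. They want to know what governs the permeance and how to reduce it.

That pH equals pectin's pKa. Acid equilibrium makes the ratio of ionized to protonated carboxyls 10^(pH − pKa), so the ionized fraction is 1/(1 + 10^(3.5 − pH)). Calcium bridges ionized groups, and chloride's acidifying effect leaves just half available. Weakly basic propionate brings the pH near 4.8, giving 95%, which probably explains why it tends to lower oxygen permeance. Conserving calcium requires 0.50 × 186/111 = 0.84 g anhydrous calcium propionate instead. Not every laboratory sees a benefit, so compare replicate sheets of both recipes at storage humidity, using permeance times thickness.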